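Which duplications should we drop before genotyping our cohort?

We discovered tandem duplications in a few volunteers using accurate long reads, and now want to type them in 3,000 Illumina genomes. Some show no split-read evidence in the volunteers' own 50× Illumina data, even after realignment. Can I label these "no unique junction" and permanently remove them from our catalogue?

Not yet. Most such duplications have distinctive junctions that few Illumina reads cross correctly, so that label would often be wrong.

Assemble an accurate long-read consensus of each duplicated allele. Calculate the fraction of its read-length, breakpoint-crossing windows that align better to the reference with only the duplication added than to the original. Then map the volunteers' short reads to the consensus and count error-free crossings, comparing with supported duplications.

Label fractions below 0.3 uninformative. At 0.5 or above, fewer than five crossings suggests poor sequencing. Keep those entries, and treat absent junction reads as an unknown genotype.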